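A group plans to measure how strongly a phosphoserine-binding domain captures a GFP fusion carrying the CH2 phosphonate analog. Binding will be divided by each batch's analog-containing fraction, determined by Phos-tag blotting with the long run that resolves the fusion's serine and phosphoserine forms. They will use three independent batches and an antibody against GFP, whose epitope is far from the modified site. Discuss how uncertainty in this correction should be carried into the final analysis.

Model answer: Unequal antibody recognition of the different forms is an unlikely problem, because the epitope is distant from the site.

The important feature is that the correction comes from a method optimised for species other than the one being counted. Such a method may recover the new species incompletely. The resulting error is systematic, so agreement between batches will not reveal it, and error propagation will not remove it.

Here the species counted is the analog protein. Its higher second pKa suggests weaker Phos-tag binding and an intermediate band, but it can migrate far more slowly than both the phosphoserine and serine forms, becoming diffuse during long runs. The cause is unknown, and the evidence is too narrow to fix the spacing for this fusion. If diffuse signal is lost, the fraction will be too low and the corrected binding too high, flattering the analog as a mimic.

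The group should first secure the fraction. They should run standards of the fusion in all three forms, starting with an 8% Phos-tag gel at 25 mA for 100–120 minutes, and adopt the shortest run giving a compact, well-separated analog band. Serine and phosphoserine may co-migrate, with a second, longer gel used to check for phosphoserine that could also bind. After blotting the whole resolving gel, they should score the high band that matches the analog standard and is absent from cultures without analog. Each batch is then corrected by its own upper / (upper + lower), with uncertainty estimated across the three corrected values.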